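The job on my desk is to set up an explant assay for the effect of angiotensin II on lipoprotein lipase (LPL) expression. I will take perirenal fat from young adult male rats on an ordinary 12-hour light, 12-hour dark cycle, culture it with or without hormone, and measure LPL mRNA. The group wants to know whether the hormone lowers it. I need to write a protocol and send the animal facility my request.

I should request freely fed rats and collect their fat six hours after lights-on, which means 13:00 for a 07:00 start. Food stays in overnight and right up to euthanasia.

My instinct would be to fast them for consistency and take the earliest slot. But a 12-hour fast removes the response, even at six hours, and fat taken at lights-on or mid-dark shows no detectable suppression. I could wrongly report an inactive hormone. Twelve hours after lights-on also works for mRNA, while the hours in between aren't established.

Low phospholipase C β4 is the likely explanation for unresponsive fat, though it is unproven, and my schedule doesn't depend on it.

I'll choose one preculture length and stick to it. I can't assume that about two days in culture makes collection time irrelevant, because that remains unclear. Each rat's fat will be split between vehicle and treatment, including 1 µM angiotensin II for 12–24 hours as a reference. That is far above circulating levels, and I'll say so in the write-up. I'll keep depots separate too, since the hormone raises LPL in inguinal subcutaneous fat.

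If the facility offers only another hour for routine work, I'll test it first using several fed rats at that hour and several at six hours. After identical preculture, each rat's explants will get vehicle or 1 µM hormone for 12 hours, and I'll compare suppression directly between times. If it is clear and similar, I can accept their slot. If six hours is better, I'll insist on that. If neither works, I'll check food access, depot, peptide and explant health before blaming the hormone. The comparison can tell me whether the hour matters, but not why.

Any later question about fasted or lights-on fat will need those donors, with fed six-hour fat alongside. For now, my request will say fed rats at 13:00.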